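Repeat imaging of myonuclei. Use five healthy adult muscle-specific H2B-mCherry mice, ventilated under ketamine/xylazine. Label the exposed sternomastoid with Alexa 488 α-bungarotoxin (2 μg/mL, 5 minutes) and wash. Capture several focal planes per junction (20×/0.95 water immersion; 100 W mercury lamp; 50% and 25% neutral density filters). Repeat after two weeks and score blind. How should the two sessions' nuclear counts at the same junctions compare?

I'll start with how fast the nuclei themselves could change. Healthy adult myonuclei are postmitotic, and the handful clustered under each endplate are anchored there. Even a generous rough turnover of 1% per week, across about five nuclei for two weeks, gives only one event per ten junctions.

Could bleaching make some seem to disappear? The two filters together pass 12.5% of the light, and several planes at a fraction of a second each add up to seconds of exposure, plus focusing. At that attenuation I would roughly expect serious mCherry bleaching to take minutes. A bright, compact nucleus would have to lose most of its signal to become uncountable, and new H2B-mCherry is made between sessions. Shuttering between captures should leave ample margin and also make photodamage unlikely.

I also wonder about the toxin, since 2 μg/mL is about 250 nM and binding is nearly irreversible. However, five minutes of topical exposure is limited by diffusion and usually labels only part of the receptor pool. Transmission has a severalfold safety margin, and new receptors arrive over the following days, so I would not expect prolonged paralysis, much less nuclear loss. With a receptor half-life of roughly ten to fourteen days, the original label will be dimmer, but repeating the staining restores the outline.

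I expect the same junctions to show essentially the same counts at both sessions, with closely similar arrangements. Occasional differences of one nucleus should go in both directions and mostly reflect overlap or viewing angle.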